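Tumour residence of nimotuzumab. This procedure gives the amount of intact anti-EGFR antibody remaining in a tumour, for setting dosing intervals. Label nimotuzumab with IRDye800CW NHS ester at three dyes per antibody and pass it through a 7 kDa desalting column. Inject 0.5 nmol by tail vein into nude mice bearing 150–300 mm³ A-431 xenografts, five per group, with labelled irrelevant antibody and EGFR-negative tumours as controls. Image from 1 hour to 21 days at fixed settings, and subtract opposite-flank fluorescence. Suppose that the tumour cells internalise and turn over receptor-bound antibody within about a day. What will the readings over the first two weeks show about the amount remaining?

Fluorescence reports the dye, whether or not it is still attached to an intact antibody. After internalisation, lysosomes digest the antibody, but the charged IRDye800CW-lysine fragments cross membranes poorly and stay fluorescent inside cells for days. Meanwhile, circulating antibody keeps delivering more dye.

The readings will therefore overstate the amount of intact nimotuzumab remaining, and increasingly so with time. Expect the signal to build over the first few days and then fade slowly. With bound antibody turned over in about a day, much of the signal in the second week will come from accumulated breakdown products. The controls and flank subtraction establish that uptake depends on EGFR, but cannot distinguish intact from digested probe. Dosing intervals based on this curve would probably be too long.

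Use the images to describe cumulative delivery and dye retention. To measure intact antibody, collect perfused tumours at several times and quantify the fluorescent 150 kDa band on nonreducing gels, or use an EGFR-capture, anti-human-Fc ELISA. Set the interval from those values together with plasma concentrations.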